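Biological structures differ in the temperatures they tolerate, so routine heating or freezing can remove one function and leave the rest looking normal.

Mosquitoes will feed on blood made with heated plasma, but their resident bacterium Wolbachia then lacks the rise in transcripts that follows an unheated meal. Heating disables some blood component, possibly the immune proteins called complement.

Likewise, cells grown with heated serum still secrete the signalling protein Wnt3a, but less of it joins the serum carrier afamin, which is probably heat-damaged. Replication reveals neither loss, since every replicate shares the treatment.

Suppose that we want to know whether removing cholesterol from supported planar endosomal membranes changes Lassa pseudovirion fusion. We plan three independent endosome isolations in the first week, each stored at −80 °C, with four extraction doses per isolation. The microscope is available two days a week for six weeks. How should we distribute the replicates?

Every replicate here undergoes the same temperature treatment, so all could lose the same function and agree perfectly. The endosomes correspond to the plasma or serum, and continued docking to continued feeding or secretion. With fusion absent at every dose, we might conclude that cholesterol is irrelevant.

After freezing, endosomes can assemble into misshapen membranes that bind particles normally but cannot support fusion. Untreated serum can be kept frozen, but these vesicles need refrigeration, which limits the schedule.

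1. Stagger the isolations, making one every two weeks.
2. Hold each at 4 °C for no more than two weeks, anticipating about 25% less fusion by then.
3. Check membrane smoothness and untreated fusion when fresh and at every session.
4. Compare each dose with the untreated control from the same day and isolation.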